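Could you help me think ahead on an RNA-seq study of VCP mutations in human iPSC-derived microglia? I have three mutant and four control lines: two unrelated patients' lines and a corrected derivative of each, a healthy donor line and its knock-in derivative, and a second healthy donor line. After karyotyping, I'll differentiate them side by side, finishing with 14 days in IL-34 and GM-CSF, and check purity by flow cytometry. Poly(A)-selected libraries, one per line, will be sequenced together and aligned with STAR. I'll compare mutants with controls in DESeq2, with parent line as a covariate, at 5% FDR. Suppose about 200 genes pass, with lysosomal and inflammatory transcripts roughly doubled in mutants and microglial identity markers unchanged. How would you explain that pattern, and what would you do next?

The most likely explanation is that mutant VCP shifts microglia towards a state of lysosomal stress and inflammatory activation while leaving their identity intact. VCP helps clear damaged lysosomes and supports autophagosome maturation. Impairing that work could induce lysosomal genes through TFEB and TFE3, and inflammatory genes through NF-κB. Unchanged identity markers, together with comparable purity, argue against poor differentiation.

Could the relatedness of the lines create the pattern? Genetic background would have to track with mutation status, but each of your mutants has its own isogenic control. The parent-line covariate accounts for that pairing, so the effect is estimated within pairs, where shared background cancels. Your evidence therefore comes from three independent backgrounds, with the unpaired healthy donor adding essentially nothing to the contrast. You can reasonably attribute the signature to the mutations.

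Next, plot the fold changes for each pair, expecting correction to lower the signature and knock-in to raise it. Run enrichment on the full ranked gene list, and confirm several leading genes by qPCR and protein measurement in fresh differentiations. Then test function, since more lysosomal RNA could reflect either greater capacity or compensation for poor degradation. I would measure lysosomal pH, DQ-BSA breakdown, LC3 flux with and without bafilomycin, and clearance of galectin-3 puncta after LLOMe, alongside basal and LPS-stimulated cytokine release. Slower clearance with more nuclear TFEB in mutants would support the compensation model.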